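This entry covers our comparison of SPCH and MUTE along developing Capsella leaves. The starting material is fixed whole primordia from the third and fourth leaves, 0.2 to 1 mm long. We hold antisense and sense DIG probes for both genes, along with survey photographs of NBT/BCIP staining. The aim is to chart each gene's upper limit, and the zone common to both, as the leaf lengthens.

1. Use tyramide fluorescence for all boundary measurements, including single-probe samples. The survey stain can overlook dispersed SPCH cells above the basal zone, making the domain and common zone too small.
2. Hybridize, wash stringently, treat with hydrogen peroxide and block. Unquenched tissue peroxidase would create background.
3. Add mouse anti-DIG, wash, add goat anti-mouse peroxidase conjugate, and wash again. Develop with Alexa Fluor 488 tyramide to bring out isolated cells. Titrate against sense controls, which must remain blank.
4. Soak for two days in 1% Calcofluor White in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, w/v). Visible walls let you assign dots to cells.
5. Mount in ClearSee and acquire confocal channels sequentially over the whole length, since the most distal cells set the limit. Verify epidermal location in orthogonal views.
6. Plot each positive cell's fractional distance from the base against primordium length, so that stages can be compared.
7. Compare the result with the survey photographs. Evidence for the discrepancy is limited, and its size in Capsella cannot be assumed.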